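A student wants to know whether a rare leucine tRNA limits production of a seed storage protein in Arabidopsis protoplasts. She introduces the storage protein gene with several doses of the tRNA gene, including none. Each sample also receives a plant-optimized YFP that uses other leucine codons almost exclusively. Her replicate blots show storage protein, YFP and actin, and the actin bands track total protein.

Does YFP's codon usage make it a safe denominator?

No. Boosting a rare tRNA can lift reporters that barely use its codon, so dividing could erase a real increase.

What should she calculate?

She should take storage protein over actin at each dose, divide by that ratio without added tRNA, and average independent transfections. YFP needs the same calculation as a second result.

Must YFP rise?

No. The known case is GFP with tRNA-Thr(UGU) in human HEK293 cells, and plants may differ. Repeating her titration with YFP alone will tell her.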